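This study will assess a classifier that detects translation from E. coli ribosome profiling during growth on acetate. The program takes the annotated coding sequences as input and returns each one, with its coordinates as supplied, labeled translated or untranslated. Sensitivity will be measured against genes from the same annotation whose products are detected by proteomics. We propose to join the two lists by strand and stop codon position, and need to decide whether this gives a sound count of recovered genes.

Match by stop codon as proposed. Each reference gene will count as recovered when an entry labeled translated has the same replicon, strand and stop position. Sensitivity will be the number recovered divided by the number of reference genes.

Stop matching misleads when software chooses its own ORF boundaries. On bacterial footprints, for example, default Ribo-TISH with the best call kept per start often reports short fragments within genes. Those in frame share the gene's stop and receive credit despite covering little of it. Such output has to be scored by substantial reciprocal overlap.

Our classifier returns the annotated coordinates unchanged, and the reference uses the same annotation. A positive entry is therefore the entire gene, and an overlap requirement would be met automatically. Scoring at several thresholds would add no information.

We will make one join, count each gene once, and report the resulting sensitivity together with the list of reference genes that the classifier labels untranslated.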